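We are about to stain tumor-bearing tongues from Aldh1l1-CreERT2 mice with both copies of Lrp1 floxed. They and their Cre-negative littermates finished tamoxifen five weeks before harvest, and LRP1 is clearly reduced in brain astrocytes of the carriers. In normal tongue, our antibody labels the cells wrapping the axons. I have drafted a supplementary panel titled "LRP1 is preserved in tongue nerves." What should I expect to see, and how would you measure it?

Expect less LRP1 in the carriers' nerves, and hold that title. Despite the line's astrocyte reputation, Aldh1l1 appears in S100-positive Schwann cells of tumor-bearing tongue, and the driver can significantly reduce a floxed protein in tongue nerves. That evidence is limited to one protein, so measure your own effect. Confirm Aldh1l1 and S100 overlap, draw glial masks from S100, subtract background from LRP1, and compare per-mouse averages between genotypes. Axonal and vascular signal should persist. If nothing changes, test nerve DNA for recombination before saying that Schwann cells were spared.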